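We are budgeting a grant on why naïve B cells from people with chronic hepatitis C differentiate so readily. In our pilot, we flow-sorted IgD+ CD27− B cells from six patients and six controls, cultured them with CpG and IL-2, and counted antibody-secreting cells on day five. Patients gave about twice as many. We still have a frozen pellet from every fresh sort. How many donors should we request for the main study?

The number depends on how much of that doubling belongs to naïve cells. Memory cells respond to CpG much more readily, so a small excess in the patient wells could produce your effect. Recruiting more donors would then only measure the wrong thing more precisely. Restaining for IgD and CD27 would not reveal cells that had already passed those gates.

First, sequence heavy-chain receptors from all twelve pellets, preferably with molecular barcodes. Published purity estimates conflict and may not apply to you. CITE-seq gating suggests up to roughly three memory cells in ten, varying with disease, while flow sorts seem much cleaner, and the reason is unknown.

Second, record each distinct sequence's isotype and mutation count. Expect nearly germline IgM or IgD. Heavily mutated IgM points to unswitched memory, but a couple of substitutions is inconclusive. Avoid raw read fractions, which exaggerate plasmablasts.

Third, compare the memory-like fraction between groups, and estimate the patient effect with and without adjusting for it. Twelve donors make this only a sensitivity check. If the effect shrinks substantially, budget for single-cell confirmation before proposing an intrinsic mechanism.

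Fourth, change the sort only if the pellets show contamination. In that case, plot CD20 against CD24 and then CD21 against CD24, drawing polygons around the dense CD20-low/mid, CD24-low/mid, CD21-mid population. This refinement has only computational backing. Expect most contaminants, and their link to disease, to remain. Pilot the yield in both groups, because you will lose many cells, including CD21-low cells that matter in hepatitis C.

Finally, calculate donors per group as approximately 16 × s²/d², for 80% power at a two-sided 5% level. Here s is the between-donor standard deviation of the log response, and d is a conservative log difference that remains credible after these checks. Include receptor sequencing for every new donor in the costs.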